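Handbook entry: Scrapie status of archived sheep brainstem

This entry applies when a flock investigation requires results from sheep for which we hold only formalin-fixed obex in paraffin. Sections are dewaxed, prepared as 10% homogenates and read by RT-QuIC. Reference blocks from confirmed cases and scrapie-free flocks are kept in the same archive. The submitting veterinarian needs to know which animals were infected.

1. Deface every block with a fresh blade and change blades again before sampling. Prions left from earlier blocks can mimic infection.
2. Titrate positives, including weak ones, and dozens of negatives across 10⁻² to 10⁻⁸ tissue. Match processing, including formic acid, which reduces seeding. Dewaxed brain generally amplifies at 10⁻² and 10⁻³, but some laboratories find that negatives do too, so the strongest loading may mislead.
3. Recut reactive negatives as in step 1 and retest before proceeding. Repetition alone is inadequate because contamination can persist while random signals fade.
4. Fix the one dilution that best distinguishes the groups, trying 10⁻⁴ (homogenate diluted 1:1,000) first. That figure comes from human brain, and sheep, especially early infections, may need more tissue.
5. Call positive when at least two of four wells rise and their four-well average maximum exceeds the negative mean plus five standard deviations. For single-well reactions, run another four, consider all eight and recut, since stray signals usually affect one well.
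6. Confirm performance on independent reference blocks, because the selection set flatters it. Send animals reactive only at heavier loadings for immunohistochemistry, since they may be weak cases.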